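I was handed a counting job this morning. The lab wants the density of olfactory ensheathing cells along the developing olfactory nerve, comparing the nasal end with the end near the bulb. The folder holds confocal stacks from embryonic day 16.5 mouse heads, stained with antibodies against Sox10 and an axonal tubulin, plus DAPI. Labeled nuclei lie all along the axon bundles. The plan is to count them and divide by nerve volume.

Can I trust Sox10 to find these cells? The trouble I remember arises in larval Xenopus, where a sox10-GFP transgene lights up only a few round, mainly superficial cells, even with anti-GFP. Nobody knows what they are. They could be precursors, or the transgene might not track the native protein. There I would stain for vimentin to see the 300 or so fusiform cells that wrap each nerve's bundles. Even that varies between labs, so anyone using tadpoles should compare the two labels in their own line.

These sections are from mouse embryos, where Sox10 is an established marker of developing ensheathing cells, and the antibody detects the protein itself. The frog problem does not apply, and I have no reason to restain.

I'll go ahead as planned. I'll outline the nerve in the axon channel, count each Sox10-positive, DAPI-positive nucleus once through the stack, and divide by the outlined volume. Then I'll compare the two ends within each embryo.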